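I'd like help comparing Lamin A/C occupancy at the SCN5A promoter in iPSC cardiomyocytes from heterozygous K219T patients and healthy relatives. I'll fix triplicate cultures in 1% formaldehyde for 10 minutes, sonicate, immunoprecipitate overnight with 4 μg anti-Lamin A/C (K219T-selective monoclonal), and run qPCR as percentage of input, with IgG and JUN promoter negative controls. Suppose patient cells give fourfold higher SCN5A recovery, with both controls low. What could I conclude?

Suppose the conclusion of increased occupancy proved wrong despite clean controls. IgG measures nonspecific pull-down, JUN measures recovery at an unbound locus, and input corrects for chromatin quantity. None tests whether the antibody recognises Lamin A/C equally in both groups.

Here it does not. A K219T-selective monoclonal captures the mutant protein in heterozygous patients, whereas healthy relatives have only wild-type protein. Their SCN5A recovery will reflect background or weak cross-reactivity, however much lamin occupies the promoter. A fourfold difference could therefore arise with identical total occupancy, or even lower occupancy in patients. This bias is built into the comparison and is large enough to explain the whole result.

The supportable conclusion is that K219T Lamin A/C associates with the SCN5A promoter region in patient cells, with the relatives serving as an antibody specificity control. Nothing follows about increased total occupancy, or about mutant protein binding more than wild type. To compare occupancy, repeat the ChIP with an antibody against a shared epitope away from residue 219, confirm that it precipitates both forms comparably, and include a known lamina-associated locus as a positive control in both groups.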